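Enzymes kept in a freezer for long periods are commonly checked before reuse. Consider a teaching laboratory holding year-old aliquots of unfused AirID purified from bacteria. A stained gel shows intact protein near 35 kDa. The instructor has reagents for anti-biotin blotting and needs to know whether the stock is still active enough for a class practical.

Activity must be read on a second protein. Even fresh, active AirID lacks the detectable self-biotinylation seen with BioID and TurboID, although its bait fusions can become labelled. Blotting the stock alone therefore cannot reveal spoilage.

Incubate an aliquot with ATP, biotin and an unbiotinylated AviTag protein of clearly different size, omitting enzyme from a parallel tube. An enzyme-dependent substrate band shows that catalysis has survived. Demonstrating proximity labelling requires a bait fusion and its partner. Evidence on self-labelling is sparse, so inspect the enzyme's position for traces without scoring them.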